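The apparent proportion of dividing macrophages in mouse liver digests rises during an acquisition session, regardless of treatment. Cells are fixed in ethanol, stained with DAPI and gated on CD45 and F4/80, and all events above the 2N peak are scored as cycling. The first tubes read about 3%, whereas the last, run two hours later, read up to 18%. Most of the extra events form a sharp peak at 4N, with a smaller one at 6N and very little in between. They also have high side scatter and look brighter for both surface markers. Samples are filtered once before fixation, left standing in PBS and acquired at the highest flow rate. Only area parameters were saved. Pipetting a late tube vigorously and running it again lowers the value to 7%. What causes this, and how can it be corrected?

The cells are almost certainly clumping as they stand. Peaks at 4N and 6N without an intervening S phase indicate doublets and triplets, which also explains the brighter markers and the improvement with pipetting.

Add ethanol dropwise while vortexing, and hold stained cells on ice in calcium-free PBS with 1% BSA and 2 mM EDTA, at about one million per ml. Pipette and filter each tube through 35 µm mesh immediately before running it at low flow, in randomised order.

Save DAPI height and width on a linear scale and gate singlets on width against area. Early and late runs of one sample should then agree.

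The existing files cannot be reliably corrected, so rerun any leftover cells. Adding EdU or Ki67 next time will distinguish cycling from binucleate cells.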